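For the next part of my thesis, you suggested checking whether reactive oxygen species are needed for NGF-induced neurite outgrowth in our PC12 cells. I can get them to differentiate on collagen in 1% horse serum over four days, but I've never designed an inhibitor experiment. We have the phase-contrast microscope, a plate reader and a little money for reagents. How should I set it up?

I'd use two inhibitors that act differently: N-acetylcysteine (1, 3 and 10 mM, fresh and neutralised) and the flavoenzyme inhibitor DPI (10, 30 and 100 nM). Test each dose and matched vehicle with and without 50 ng/ml NGF, in triplicate. Pretreat for an hour and renew everything on day two. U0126 at 10 µM makes a good positive control for inhibition.

On day four, score 100 cells per well, blinded, for neurites longer than two cell diameters. Check viability with trypan blue, since dying cells also lack neurites and N-acetylcysteine interferes with MTT. Repeat the nontoxic doses in three independent experiments.

If both block, use DCFH-DA on the plate reader as a rough check that they suppress oxidation within 30 minutes of adding NGF. If DPI proves toxic, try catalase, which removes hydrogen peroxide outside cells but may miss an intracellular signal. Avoid substituting superoxide dismutase mimics such as propyl gallate or Tempol, which make peroxide and might strengthen the response.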